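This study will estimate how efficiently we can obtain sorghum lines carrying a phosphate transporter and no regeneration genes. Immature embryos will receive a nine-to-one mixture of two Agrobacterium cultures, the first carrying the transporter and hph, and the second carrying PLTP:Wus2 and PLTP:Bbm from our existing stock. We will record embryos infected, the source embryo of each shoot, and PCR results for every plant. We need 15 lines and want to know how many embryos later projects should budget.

The usual approach is to use the morphogene vector on hand and scale embryo numbers to the expected yield. Its flaw appears when that vector expresses Wus2 weakly, as Axig1 does. Trait-only cells then receive too little WUS protein from their neighbours, and extra embryos may produce nothing. Our stock already drives Wus2 with the strong PLTP promoter, so this concern does not apply, and we will proceed with it unchanged.

Assuming 10% efficiency, 15 events require 150 embryos. We will infect 300 to allow for batch variation and poor expression, with each culture alone as an additional control.

Plants will qualify if PCR detects the transporter and hph but neither morphogene. We will allow for up to a fifth being escapes and for a third to a half of trait-positive plants carrying morphogenes. Plants sharing an embryo will be compared by adaptor-ligation PCR, alongside wild type, and identical junction patterns will count once.

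Efficiency will be independent qualifying events divided by embryos infected. That figure will replace our assumption, since traits and genotypes differ.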